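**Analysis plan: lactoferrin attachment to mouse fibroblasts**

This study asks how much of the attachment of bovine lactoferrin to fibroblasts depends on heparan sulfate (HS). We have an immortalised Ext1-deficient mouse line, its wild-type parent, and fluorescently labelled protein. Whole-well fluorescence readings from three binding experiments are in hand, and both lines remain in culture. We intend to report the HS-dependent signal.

**Condition for interpretation.** Simply subtracting well readings could understate dependence, because HS-producing cells can dominate a mutant culture within weeks. With a parent-like fraction f, the mean difference falls to (1 − f) times its true value. Existing readings that show no difference will therefore be classed as inconclusive.

**Phenotype.** On each new assay day, both lines will recover from trypsin for an hour before 10E4 anti-HS staining, with viability and secondary-only controls. Flow histograms will provide f.

**Mixed cultures.** We will plate 0.5–1 cell per well, verify single colonies, and screen about twenty. A negative clone and a positive sibling will be frozen early and restained at each use.

**Outcome.** Binding will be measured on ice by flow cytometry and calculated as (positive median − its unstained median) − (negative median − its unstained median). Equal binding above background in verified cells will support HS independence.

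**Supporting test.** Heparin, added with lactoferrin at 0.03–3 µg per 100,000 cells, will be compared with hyaluronan. Absent inhibition will not exclude HS recognition.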